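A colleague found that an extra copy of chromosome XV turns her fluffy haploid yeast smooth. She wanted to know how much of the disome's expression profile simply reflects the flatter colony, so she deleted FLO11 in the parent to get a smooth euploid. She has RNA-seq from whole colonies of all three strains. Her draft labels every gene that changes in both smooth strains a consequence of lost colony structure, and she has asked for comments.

The overlap shows only that deleting FLO11 reproduces those changes. Losing colony structure can alter expression very little, whereas losing Flo11 shifts many genes, including its own regulators TEC1 and MGA1. A disome that represses FLO11 may share that response regardless of shape.

She should sequence a cis3Δ derivative of the parent, confirming that it is smooth and keeps most FLO11 expression, since the evidence comes from one background. Only changes of similar size in all the smooth strains are candidate morphology effects. The draft's label should wait for that comparison.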